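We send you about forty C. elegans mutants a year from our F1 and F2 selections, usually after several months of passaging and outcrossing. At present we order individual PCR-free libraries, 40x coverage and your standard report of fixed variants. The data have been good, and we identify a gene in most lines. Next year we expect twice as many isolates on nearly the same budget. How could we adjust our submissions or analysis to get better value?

The best saving is probably cheaper libraries at 20 to 25x coverage, which is ample for most homozygous point mutations. With a 100 Mb genome, preparation can cost as much as sequencing, so halving depth alone is unlikely to halve your bill.

1. Test the change first. Downsample ten solved datasets to 20x, then try a few samples with low-cycle PCR libraries. Expect some loss in repeats and structural variant detection.
2. Remove redundant isolates. Keep one per mutagenized pool unless phenotypes differ, and Sanger sequence any small, frequently hit gene first.
3. Analyze each screen together. Sequence the parent, subtract its variants, and rank genes by independent alleles, which can replace much of the outcrossing.
4. Freeze each isolate and save a pellet at recovery. Months of passaging can fix additional mutations or lose original ones. For F1 isolates, submit this early, unbackcrossed pellet.
5. Request heterozygous and copy number calls too, especially for F1 selections, and keep allele fractions well below 0.5. A dominant allele that is homozygous lethal will never appear among fixed variants, so reanalyzing your unsolved lines is worthwhile. If a solved F1 line's allele proves recessive, check the early calls for a second gene. The founder may have been heterozygous for two interacting mutations, one of which was later lost.

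Keep 40x for early F1 samples, other suspected heterozygotes and unsolved cases, topping up existing libraries as needed. When too many candidates remain, sequence one pool of 20 to 50 selected backcross F2 lines.

If quotes still exceed the budget, sequence in batches and check later isolates for the genes already found.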